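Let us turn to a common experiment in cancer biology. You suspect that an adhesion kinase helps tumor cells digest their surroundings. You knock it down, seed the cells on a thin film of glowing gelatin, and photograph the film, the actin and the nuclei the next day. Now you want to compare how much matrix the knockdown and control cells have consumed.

The holes in those pictures can form in two ways. Proteases dissolve the film, leaving dark spots, or cells tug it aside like a rug, leaving a sharp gap beside a bright heap. Knocking down a kinase such as Pyk2 can bring on the tugging, even where controls leave the film in place. Count every dark pixel, and your inhibited cells may seem the hungriest.

So look at the raw film and actin in every group first, with the labels hidden. Trace the rips and heaps, and keep them out of both your background and your degradation mask. Only then apply a common threshold, and divide digested area by the nuclei in the regions you kept. Report the percentage of cells with actin puncta over spots, too.

Tell your reader how much tore, what fraction of cells you dropped, and whether dropping them changed the answer. If you cannot distinguish the holes, call the condition unquantifiable. These visual distinctions are reasoned but unvalidated, so test them with a metalloprotease inhibitor. Rips should still appear.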